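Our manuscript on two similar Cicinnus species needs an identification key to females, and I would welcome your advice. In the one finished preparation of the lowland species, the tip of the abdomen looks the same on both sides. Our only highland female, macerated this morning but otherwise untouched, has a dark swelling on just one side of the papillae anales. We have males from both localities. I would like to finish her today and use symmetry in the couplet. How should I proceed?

Hold the couplet until you know what the swelling contains, and photograph it now, with the segments still withdrawn. Female mimallonids can carry loose setae, apparently from a mate, in pouches at that spot. An equal pair looks unequal when only one is filled. Extension can also push out most of the contents, so your lowland female may have looked just as lopsided before preparation.

1. Slide the highland abdomen into fresh dilute ethanol, using equipment kept apart from the males.
2. Without brushing, pressing or rinsing it, shoot submerged focus stacks from above and below at manuscript quality. Lift away only obstructing scales.
3. Write down each pouch's location and fullness, labeling sides as the moth's own.
4. Before disturbing her further, check the males' valve bases, membranous pockets and storage fluid. Photograph any stout, detached setae with minimal handling.
5. Watching through the microscope, stroke her softened segments gradually rearward. Catch anything that escapes in labeled left and right microvials.
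6. Shoot the same views again, showing the pouches relative to the apophyses posteriores. Nobody knows how commonly extension empties them, since the evidence is scant, so compare your two sets.
7. Now clean, leaving sacs on the apophyses intact, then stain lightly and take the anatomical images. Archive her in glycerol with the vials, and figure both states if anything changed.
8. Check the length, thickness and shape of the saved setae against the males' and her own. Search the pouch lining for sockets, which would suggest that they grew there.

For the key, compare the walls of both pouches in both females. If only the contents differ, drop symmetry and seek another character. If the walls differ, describe that difference and mark it provisional until more females are available.

Report the contents separately. Matching setae point to transfer at mating, but cannot prove that a male belongs to her species, and empty pouches do not make the lowland female a virgin.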